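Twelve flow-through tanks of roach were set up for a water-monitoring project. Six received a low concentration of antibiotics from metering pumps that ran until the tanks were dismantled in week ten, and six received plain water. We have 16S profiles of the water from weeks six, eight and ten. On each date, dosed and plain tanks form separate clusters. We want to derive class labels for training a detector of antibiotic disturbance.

Label all dosed samples disturbed and all controls undisturbed. A water community reflects what is currently driving it, minus what the outflow removes. Dosing history and community state can therefore disagree at two times: during the first two weeks at low doses, before a shift is clear, and after dosing stops, when water can resemble controls within a week despite altered fish skin. Here the pumps ran throughout, sampling began in week six, and every date separates from its controls. History and state coincide, so train as usual, holding out whole tanks.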